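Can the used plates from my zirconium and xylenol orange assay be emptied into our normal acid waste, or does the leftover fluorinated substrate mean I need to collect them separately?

Collect them separately, unless your safety office has approved this mixture for the acid stream. Ordinary acid waste may be neutralized and discharged, which won't destroy fluorinated organics, and fluoroacetate in particular is highly toxic. Released fluoride also forms some HF in acid, although at typical assay concentrations the substrate is usually the bigger concern.

1. Seal the plates and collect them whole in a leakproof plastic tub if your waste service allows it, since this avoids splashes. Otherwise, empty them in a fume hood into a dedicated HDPE bottle.
2. Label the container with the substrate's full name, the acid, fluoride, zirconium salt and xylenol orange, with approximate concentrations. List the substrate at its starting concentration.
3. Put emptied plates and contaminated tips in solid chemical waste.
4. Keep the liquid closed in secondary containment, and don't combine it with halogenated solvents, since it is aqueous and acidic.

Send that composition to your safety office once so they can assign a standing waste category. Mention sodium fluoroacetate specifically if you use it, because unused stock is acutely hazardous waste in the US and has stricter rules. If some plates have already gone into the acid container, add the ingredients to its label and tell them before pickup.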